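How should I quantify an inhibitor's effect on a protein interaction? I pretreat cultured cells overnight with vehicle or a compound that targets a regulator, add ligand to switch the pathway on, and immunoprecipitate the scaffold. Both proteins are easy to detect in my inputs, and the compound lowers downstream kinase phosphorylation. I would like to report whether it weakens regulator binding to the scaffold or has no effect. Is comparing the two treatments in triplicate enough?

No, and you should allow for a third outcome, which is more complex with the compound. If your ligand normally breaks the pair apart, a drug that stops this step preserves binding. Calmodulin and KSR1 are an example: EGF separates them within about a minute, while CGS9343B keeps them together without raising their resting association. The difference can persist through lysis and hours of immunoprecipitation.

1. Settle the buffer first. For a calcium-dependent regulator, compare 1 mM calcium with 1 mM EGTA in lysis and washes. A buffer that destroys binding conceals any drug effect.
2. Leave out the compound and harvest at 0, 1, 5 and 10 minutes of ligand. This matters most, because it shows whether there is assembly or release to inhibit. Pick a time when the change has finished.
3. Run both treatments with and without ligand in at least three independent experiments. Without resting samples, blocked release looks just like a higher baseline.
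4. Compute R as regulator signal over precipitated scaffold signal, scaled so that resting vehicle equals 1. Compare R(stimulated) − R(resting) between treatments. Values near −1 for vehicle and 0 for compound, with matching baselines, mean that release was prevented.
5. Verify that overnight exposure spares viability, protein abundance and resting binding of other partners. Confirm that the receptor still activates, since an upstream block could give the same pattern.
6. Assess signaling by fractionation or imaging. A scaffold that keeps its regulator may fail to reach the membrane, so stronger binding is compatible with your lower phosphorylation.

None of this proves that the compound stabilizes the complex directly. The KSR1 example rests on a single antagonist in overexpressing cells, so try a structurally unrelated inhibitor and native expression. If your ligand builds the complex, or your compound disrupts it at rest, do not expect this pattern.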